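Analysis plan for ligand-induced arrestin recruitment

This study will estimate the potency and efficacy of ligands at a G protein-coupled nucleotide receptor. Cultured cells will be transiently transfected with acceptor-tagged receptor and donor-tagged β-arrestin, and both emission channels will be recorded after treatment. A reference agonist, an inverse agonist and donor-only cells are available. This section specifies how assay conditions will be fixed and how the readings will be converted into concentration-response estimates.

An agonist-induced BRET change reports only the recruitment added to what was already present. If the receptor is constitutively active, the customary receptor excess can occupy arrestin in untreated cells and reduce or abolish that change. Expression will therefore be selected before efficacy is estimated.

Arrestin DNA will remain at a low amount giving reliable luminescence, provisionally 100 ng per well in six-well plates. Receptor DNA will be screened at 1, 3, 10, 30, 100, 300 and 1,000 ng, with total DNA balanced by empty vector. The full range is required because a narrow series could fall wholly within the plateau. Every level will be read with vehicle, saturating agonist and inverse agonist. For P2Y1, the treatments would be 10 µM ADP and 1–10 µM MRS2500, each for 15 minutes.

BRET will be defined as acceptor emission divided by donor emission. Net basal BRET will equal the vehicle ratio less the donor-only ratio, and ΔBRET will equal the ligand ratio less the matched vehicle ratio.

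A level will be judged excessive for agonist work when high basal BRET accompanies a small agonist response and a clear inverse agonist decrease. Agonist curves will be collected and fitted at the level with the largest positive ΔBRET reproduced in independent transfections. Inverse agonist curves will use high expression. If responses are flat without a raised baseline, other causes will be investigated, including a receptor that does not recruit arrestin.

Quality checks will cover constant donor luminescence and declining basal BRET with declining receptor DNA. Basal association will be considered specific if it saturates against the acceptor-to-donor expression ratio while free acceptor yields a weak linear trend. Baselines will be repeated with 0.2 U/mL apyrase, recognizing that persistence leaves some possibility of local nucleotide release.

Support for this procedure is limited to tagged P2Y1 in HEK293T cells, so selection will be repeated for each receptor, construct and cell line.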